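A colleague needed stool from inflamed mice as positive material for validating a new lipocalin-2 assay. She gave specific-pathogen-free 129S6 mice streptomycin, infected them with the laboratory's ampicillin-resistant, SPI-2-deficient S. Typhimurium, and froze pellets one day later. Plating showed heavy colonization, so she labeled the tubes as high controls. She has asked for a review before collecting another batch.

Treating heavy colonization after streptomycin as proof of colitis is unreliable, because SPI-2 mutants may barely inflame the gut by day one despite intact SPI-1. Her high controls could be nearly negative.

For the next batch, she should gavage 20 mg ampicillin sodium salt in 50 µL sterile water once, 24 hours before giving 5 × 10^7 CFU orally. The microbiota left by ampicillin favors early inflammation. Since colonies vary, she should confirm cecal pathology and lipocalin-2 well above 200 ng/g with an established ELISA before labeling anything positive.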